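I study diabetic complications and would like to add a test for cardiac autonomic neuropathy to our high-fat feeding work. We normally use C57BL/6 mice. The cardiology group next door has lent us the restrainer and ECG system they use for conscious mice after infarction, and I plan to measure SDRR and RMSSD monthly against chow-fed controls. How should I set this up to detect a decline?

A restrained C57BL/6 mouse has very little heart rate variability even when healthy. Infarction itself barely lowers it, whereas C57BL/6 × 129/Sv F1 hybrids start around three to four times higher and drop by about 60–80%. A flat result in your usual mice could therefore conceal neuropathy.

Those findings vary between laboratories, and applying them to diabetes is an extrapolation, so let a pilot choose your strain.

First, take ten-minute ECGs from healthy adults of both backgrounds, with the borrowed restrainer and your planned acclimatisation. Look for severalfold higher SDRR and RMSSD in the hybrids.

Second, repeat the recording ten minutes after intraperitoneal atropine at 0.5 mg/kg and propranolol at 1 mg/kg. An autonomic difference between strains should disappear.

Third, confirm that the hybrids develop the metabolic disease you need, because background also affects the response to diet.

If they pass, use them for both diets and power for a modest decline from the pilot's spread. Infarction work must budget for losing about half its infarcted hybrids, but your allowance should follow your own feeding losses.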